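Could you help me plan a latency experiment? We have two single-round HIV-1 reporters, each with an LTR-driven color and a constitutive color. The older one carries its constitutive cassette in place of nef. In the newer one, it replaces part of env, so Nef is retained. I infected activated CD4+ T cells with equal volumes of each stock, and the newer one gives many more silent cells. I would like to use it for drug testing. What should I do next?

Start with the older reporter, even though it lacks Nef. Your newer cassette lies between the tat/rev coding exons, where it can deplete both proteins, manufacture silence, and make useful drugs look ineffective. Confirm that the older cassette is downstream of both second exons.

Next, repeat the infection across several doses. Equal volumes need not give equal infection, and latency falls as inoculum rises. Divide double-positive cells by all constitutive-marker-positive cells, and plot that active fraction against total infection. Compare overlapping ranges by Deming regression, since both axes contain error.

Placement effects vary between labs, so test yours. Transfect both reporters alongside their unmodified parents, and measure spliced tat/rev by RT-qPCR, normalized to gag. Measure tat and rev individually too, since even downstream cassettes can shift their balance. Then supply each protein separately in trans. If Tat is limiting, adding it should raise the active fraction and flatten the dose curve.

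Low RNA with a weak PMA/ionomycin response suggests a defective construct. Rescue by an activator plus a histone deacetylase inhibitor would not clear it, because that combination can override Tat deficiency.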